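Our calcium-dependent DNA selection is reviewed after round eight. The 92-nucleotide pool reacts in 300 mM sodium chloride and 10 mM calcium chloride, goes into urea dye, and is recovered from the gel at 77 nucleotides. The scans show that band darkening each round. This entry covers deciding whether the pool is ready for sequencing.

Declaring success now could mean sequencing non-catalysts, because salt can make intact guanine-rich DNA fold and run like product despite urea. How often is unknown, so check.

1. Add twofold EDTA over calcium to chelate it.
2. Ethanol-precipitate and wash with 70% ethanol, because sodium also supports folding.
3. Dissolve in 7 M urea with EDTA, heat at 90 °C for five minutes and load immediately, since folds return within minutes.
4. Proceed only if a pool labelled differently at each end yields two separately labelled fragments, which folding cannot produce.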